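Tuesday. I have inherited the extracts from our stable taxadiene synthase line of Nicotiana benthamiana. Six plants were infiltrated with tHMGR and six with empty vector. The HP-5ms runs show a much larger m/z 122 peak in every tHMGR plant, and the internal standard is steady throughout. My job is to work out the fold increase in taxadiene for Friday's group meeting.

Every plant given tHMGR also carries the synthase, so I cannot tell what tHMGR produces by itself. That matters because it elevates an endogenous compound running just ahead of taxadiene, with m/z 272, 257, 122 and 107 in common. My whole increase could be that compound, however well it replicates. I need wild-type plants infiltrated with tHMGR, plus full scans to look for 218, 203, 175 and 147 on the leading edge. If those show up, I will change the oven program and integrate only resolved taxadiene. Otherwise merged peaks leave Friday's answer as "undetermined."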